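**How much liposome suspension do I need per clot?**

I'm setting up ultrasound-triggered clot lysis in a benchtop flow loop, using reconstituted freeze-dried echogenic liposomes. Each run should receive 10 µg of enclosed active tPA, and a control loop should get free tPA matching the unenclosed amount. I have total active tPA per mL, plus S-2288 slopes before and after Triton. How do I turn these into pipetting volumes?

Both volumes depend on the enclosed fraction, which those slopes may not give you. Small substrates can reach tPA inside these liposomes, so treating the intact signal as external would make you overdose both loops.

Prepare four equal-volume aliquots containing buffer (A), PAI-1 (B), 0.5% Triton (C), and Triton followed by PAI-1 (D). Use a two- to fourfold molar excess of active inhibitor over total tPA, allowing five minutes per addition at room temperature. Dilute into the linear range and read initial slopes.

PAI-1 cannot reach enclosed enzyme, so **f = B/A**. Tube B may look like an inhibition control gone wrong, but it measures your payload. Verify that extra PAI-1 doesn't lower it, that D is much smaller, and that free tPA is essentially silenced.

Experience varies between labs, including with S-2288, so check C after correcting for Triton's effect on free tPA. If it clearly exceeds A, use f = 1 − (A − B)/C with that corrected value.

With total active tPA at T µg/mL, pipette **10/(fT) mL** per run. The control needs **10(1 − f)/f µg**, divided by your free stock's concentration to get its volume.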